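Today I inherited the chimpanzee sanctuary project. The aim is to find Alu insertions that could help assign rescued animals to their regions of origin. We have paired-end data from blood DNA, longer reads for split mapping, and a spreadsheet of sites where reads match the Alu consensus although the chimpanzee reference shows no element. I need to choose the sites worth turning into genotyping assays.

Simply trimming close to annotated Alus would leave me designing assays for nonexistent insertions. Chimpanzee 7SL RNA loci share ancestry with Alu but are annotated separately, so I'll reject anything within 200 bp of them.

Overlong fragments entering reference Alus can also fake distant insertions. Sites backed only by pairs must therefore clear those Alus by one measured library fragment length. Long, uniquely anchored split reads locate junctions directly and don't need that clearance.

Both margins are first estimates, so I'll look for leftover clustering beyond them before picking sites.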